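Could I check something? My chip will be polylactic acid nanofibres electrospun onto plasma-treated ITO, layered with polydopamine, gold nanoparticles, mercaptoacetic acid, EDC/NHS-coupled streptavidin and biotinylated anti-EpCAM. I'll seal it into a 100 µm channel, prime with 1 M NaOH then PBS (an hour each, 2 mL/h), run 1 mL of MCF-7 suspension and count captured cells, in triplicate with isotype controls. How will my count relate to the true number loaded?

Let's draw the stack from the bottom: ITO, polyester fibres, polydopamine, gold, linker, streptavidin and antibody. We need all of it intact when the cells arrive, so we should ask what passes over it first.

Could the flow strip it off? If we take a channel 100 µm high and one to several millimetres wide, 2 mL/h gives a wall shear of roughly 0.3 Pa or less. That is gentle for an adhered mat and far too little to break the covalent or biotin-streptavidin links holding individual proteins. Flow alone is unlikely to cost us many sites.

Now let's look at what is flowing. The first hour is 1 M NaOH, at about pH 14. Hydroxide hydrolyses the ester backbone of polylactic acid, and fibres only hundreds of nanometres thick have little material to lose, so we expect severe erosion, fragmentation or dissolution. Polydopamine won't protect them, because it also breaks up and detaches in strong alkali, taking the gold with it. On any patches that remain, the antibody will be denatured and the streptavidin badly damaged. The PBS then restores the pH and carries the debris away, but it cannot rebuild the surface.

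So we should expect a count far below the number loaded, probably near the isotype background, reflecting nonspecific sticking and trapping rather than EpCAM capture. We should drop the NaOH and prime with PBS, followed by a BSA block. Any alkaline cleaning belongs on the bare substrate or disconnected tubing, with thorough rinsing before assembly. Then we can confirm by microscopy that the mat survives priming and use known MCF-7 inputs to measure the capture fraction that converts counts to cells loaded.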